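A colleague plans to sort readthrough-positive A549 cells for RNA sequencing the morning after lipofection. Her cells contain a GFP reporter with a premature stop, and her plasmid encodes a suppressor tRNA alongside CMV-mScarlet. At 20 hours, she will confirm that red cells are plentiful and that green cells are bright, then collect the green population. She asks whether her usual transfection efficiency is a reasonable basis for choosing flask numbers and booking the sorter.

The plan risks a nearly empty collection tube. When a suppressor tRNA plasmid also carries a Pol II marker, many fewer lipofected A549 cells show readthrough. Both of her morning checks would still pass, since at 20 hours the CMV marker labels about the usual number of cells and the scarce responders shine normally.

She should run a small pilot with her plasmid and an otherwise identical one lacking the mScarlet cassette. The wells need equal plasmid copies, with promoterless filler bringing them to equal DNA mass. At the planned sorting time, she should compare GFP-positive cells as a percentage of the entire live population.

If her construct yields fewer and she wants to keep the red signal, her first trial should be a separately delivered marker plasmid. That may or may not recover the responders, so it needs its own GFP count.

She should then divide the cells required for sequencing by the measured green fraction of her chosen preparation, allow for sorting losses, and book flasks and instrument time for that total.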